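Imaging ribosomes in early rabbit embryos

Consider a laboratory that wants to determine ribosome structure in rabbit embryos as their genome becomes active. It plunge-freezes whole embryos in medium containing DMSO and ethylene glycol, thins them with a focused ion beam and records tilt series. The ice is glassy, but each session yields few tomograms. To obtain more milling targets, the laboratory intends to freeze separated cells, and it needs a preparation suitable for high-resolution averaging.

A smaller specimen cools faster and generally needs less cryoprotectant. Any surplus reduces the contrast between protein and solvent, making particles harder to align. Because an overdosed sample is still vitreous, inspecting the ice cannot expose the problem. The dose must therefore be titrated downward until vitrification fails.

The mouse provides a reference. Whole embryos, about 80 µm across, take 7.5% each of DMSO and ethylene glycol. Isolated 6/8-cell blastomeres, about 35 µm across, vitrify reliably in 2.33% of each, roughly a third as much, while 1.75% is insufficient.

Rabbit blastomeres may be larger and need more, so prepare grids on both sides of 2.33%. For that central condition, equilibrate for three minutes in 1.75% of each and three minutes in 2.33%. Space the cells widely, since close neighbours vitrify poorly, and plunge within ten minutes of starting dissociation. Mill several cells per condition and adopt the lowest dose that consistently gives vitreous lamellae.

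The resolution gained from dose alone is unknown. Assess the benefit by comparing contrast at equal lamella thickness and defocus.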